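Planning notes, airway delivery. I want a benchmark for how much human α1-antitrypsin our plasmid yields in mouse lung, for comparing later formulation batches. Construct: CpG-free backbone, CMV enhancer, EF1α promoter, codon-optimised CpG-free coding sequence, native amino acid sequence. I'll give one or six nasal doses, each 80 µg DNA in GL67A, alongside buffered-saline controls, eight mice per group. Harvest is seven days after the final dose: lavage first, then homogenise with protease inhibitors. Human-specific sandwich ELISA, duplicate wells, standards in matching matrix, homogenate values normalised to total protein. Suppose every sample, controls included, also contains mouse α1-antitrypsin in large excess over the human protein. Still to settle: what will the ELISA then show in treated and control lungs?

Treated lungs should show human α1-antitrypsin in both homogenate and lavage, and saline controls should read at or near background. Six doses should give more than one, because expression from this CpG-free construct should persist between doses. Single-dose values may lie near the bottom of the standard curve.

Could the excess mouse protein contribute? It would have to bind both the capture and detection antibodies to give a signal, or occupy enough capture sites to suppress the human signal. The two proteins differ at roughly a third of their residues, and a human-specific pair is selected to tell them apart. The saline controls contain the same mouse protein and would reveal any residual signal, while the matrix-matched standards account for any suppression. The excess therefore doesn't change my expectation.

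Our coding sequence gives the native human protein, so the human standard applies directly. I'll report ng per mg of total protein for homogenates and ng per ml for lavage, and use each group's mean and spread as the benchmark for later batches.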